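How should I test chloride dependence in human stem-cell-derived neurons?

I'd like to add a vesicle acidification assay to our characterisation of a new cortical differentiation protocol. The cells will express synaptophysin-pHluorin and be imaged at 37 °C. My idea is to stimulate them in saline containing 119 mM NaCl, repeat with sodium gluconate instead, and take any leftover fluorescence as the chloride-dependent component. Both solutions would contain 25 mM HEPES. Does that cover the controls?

Add a low-buffer comparison and a second substitute anion. In mouse hippocampal cultures at room temperature, gluconate with 20–25 mM HEPES leaves glutamatergic vesicles stuck above their resting pH. They acidify completely, though more slowly than normal, with gluconate in 5 mM HEPES or methanesulfonate in 25 mM. The leftover fluorescence there is thus no measure of a chloride requirement. Equal HEPES fails to reveal the problem, because the chloride control recovers fully. Your warm human cultures may behave likewise, and the extra solutions cost little.

Here is how I would run it.

1. Prepare chloride and gluconate versions of your saline at both 5 and 25 mM HEPES, and a methanesulfonate version at 25 mM. Swap out all the NaCl for the corresponding sodium salt, aiming for 10.5 mM residual chloride, and set pH to 7.3 at your recording temperature. Leave out iodide, which does not change reacidification in the mouse neurons.

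2. Wash each solution in shortly before acquisition.

3. Identify glutamatergic boutons and analyse them as their own group. In the mouse cultures, GABAergic boutons reacidify normally after substitution.

4. Divide each baseline-subtracted trace by its value when stimulation stops, then fit the level at which it settles.

5. To time acidification independently of endocytosis, rapidly perfuse pH 5.25 saline, containing 45 mM MES in place of HEPES, right after the stimulus. Fit the decay of the unquenched signal, and repeat without stimulation as a control. The mouse time constant is about 5 seconds at room temperature, but use your own chloride runs as the reference.

6. If fluorescence remains high in all the substituted baths, look at vesicle retrieval and free calcium before declaring chloride essential.

For your characterisation, call an effect chloride-dependent only when both low-buffer gluconate and methanesulfonate show it against their HEPES-matched controls.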